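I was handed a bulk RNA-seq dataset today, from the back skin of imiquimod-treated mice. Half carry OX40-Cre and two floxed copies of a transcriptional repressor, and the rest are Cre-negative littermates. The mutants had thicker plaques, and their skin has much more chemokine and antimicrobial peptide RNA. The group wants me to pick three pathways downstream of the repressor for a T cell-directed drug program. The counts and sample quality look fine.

Before I rank anything, I need to know which cells lost the repressor. OX40-Cre is active in much of the normal epidermis and in hair follicles, so I must assume that keratinocytes lost it too. They supply much of this RNA and could produce this signature themselves. Deconvolution or single-cell sequencing would not settle the cause, because T cells also respond to abnormal skin. I could send the whole program after the wrong cell.

I will first request deletion measurements in sorted keratinocytes and T cells, since epidermal activity is documented for only reporters and one floxed gene. Unless our allele is spared, I need new samples from irradiated, congenically marked, Cre-negative hosts given either mutant marrow or Cre-positive marrow with wild-type alleles. Imiquimod can start after eight to twelve weeks, once chimerism is confirmed. Wild-type marrow in mutant and control hosts will reveal what the skin contributes.

I will shortlist pathways that follow donor genotype and confirm them by purified T cell transfer. Until then, my ranking stays labelled as having an unresolved cellular origin.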